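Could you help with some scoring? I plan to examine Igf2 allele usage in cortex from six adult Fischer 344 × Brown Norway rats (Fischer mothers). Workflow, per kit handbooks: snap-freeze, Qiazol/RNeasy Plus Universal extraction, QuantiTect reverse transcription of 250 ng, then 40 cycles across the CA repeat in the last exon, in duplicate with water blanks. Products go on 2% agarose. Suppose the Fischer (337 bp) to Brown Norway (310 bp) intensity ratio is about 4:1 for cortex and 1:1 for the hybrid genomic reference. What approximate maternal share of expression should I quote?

The signal starts as cortical RNA, but genomic DNA could travel with it and yield identical products from this single-exon target. It would have to survive both the RNeasy Plus Universal gDNA Eliminator extraction and QuantiTect's gDNA Wipeout step, so a substantial contribution is unlikely. It would also add both alleles equally, weakening the maternal bias rather than creating it.

During PCR, the shorter allele could amplify better, and on the gel the longer one binds about 9% more dye per molecule. The 1:1 genomic reference shows that these effects have little net influence.

After 40 cycles, some strands could reanneal into heteroduplexes. If many migrated with the upper band, the reference would be skewed, which it is not. If they ran separately, they would remove both alleles equally and exaggerate the ratio, with complete random reannealing turning a true 2:1 into 4:1. That would require a conspicuous extra band holding over 40% of the product, and nothing described suggests one.

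The Fischer allele is maternal, so its share is 4/(4 + 1). Quote approximately 80% maternal and 20% paternal expression in the cortex of this cross, described as a semi-quantitative endpoint RT-PCR estimate.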